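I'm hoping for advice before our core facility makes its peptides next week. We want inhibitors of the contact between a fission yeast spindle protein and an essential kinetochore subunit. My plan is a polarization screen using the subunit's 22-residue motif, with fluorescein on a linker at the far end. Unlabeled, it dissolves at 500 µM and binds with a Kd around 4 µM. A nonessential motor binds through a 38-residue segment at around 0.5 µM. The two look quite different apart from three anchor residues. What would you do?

I would move the dye to the motor segment and keep your kinetochore peptide unlabeled as the displacement control. Dissolving at 500 µM does not guarantee that it will dissolve with fluorescein attached, even through a linker. Evidence for such failures is limited and does not cover every dye or position, but affinity is a problem too. At 1 µM protein, only a fifth would be bound, and using more protein makes inhibitors appear weaker.

First, survey the partners for a shared site. Those three anchors matter more than overall resemblance. Look for interface mutations that disrupt both interactions, or evidence that the motifs are interchangeable.

Second, unless the motor segment looks poorly soluble, have it labeled at its full 38 residues. Make a fluorescent kinetochore peptide only if there is spare capacity.

Third, spin the dissolved tracer and check that it stays in the supernatant. Measure its Kd against a construct with an exposed site, because larger assemblies can be autoinhibited.

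Fourth, choose total protein from P = Kd × f/(1 − f) + f × L. For a bound fraction f of 0.5, total tracer L of 0.06 µM and a measured Kd of 0.5 µM, you would use 0.53 µM.

Fifth, titrate your unlabeled peptide to about 80 µM, twenty times its expected inhibition constant. Do not screen unless polarization descends sigmoidally toward that of tracer alone. Obtain the affinity from a full competitive equilibrium fit, as the IC50 will be too high.

Sixth, cross-check both affinities without labels. Let your polarization curve determine working concentrations even if calorimetry differs severalfold, and validate them again in plates with DMSO.

Finally, test hits in a pull-down with the kinetochore subunit. Mutually exclusive binding does not establish identical contacts, so you may miss subunit-selective compounds, and your hits may block the motor as well.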